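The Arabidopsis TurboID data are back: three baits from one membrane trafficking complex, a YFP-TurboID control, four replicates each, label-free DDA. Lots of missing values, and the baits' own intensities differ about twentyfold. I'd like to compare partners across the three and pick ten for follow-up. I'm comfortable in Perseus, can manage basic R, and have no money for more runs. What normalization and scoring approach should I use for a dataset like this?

I'd score each bait against YFP with limma, then compare baits using only the enriched proteins. Avoid dividing by bait intensity, which largely reflects self-labeling and need not track partner labeling. A bait that accepts biotin poorly may still label its neighbors well.

- Start with log2 LFQ intensities, remove contaminants and decoys, and require two peptides and three valid values in at least one group.
- Check replicates by PCA, then median-center on background proteins found in every sample. Endogenous biotinylated carboxylases provide a useful check on loading.
- Leave sporadic gaps alone, since limma tolerates them. Put proteins seen in at least three bait replicates and at most one control on a separate presence/absence list, ranked by peptide count.
- Run limma with trend and robust options, starting at 5% FDR and twofold enrichment.
- Compare baits after centering their enrichments on the median of shared complex subunits, provided several are well measured. Absence from the bait with the weakest partner labeling is poor evidence of specificity.

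To stay in Perseus, use permutation-based t-tests after default imputation (width 0.3, downshift 1.8), keeping hits that survive several imputations. SAINTexpress on spectral counts is a good cross-check if intensities are very sparse.

For follow-up, I'd take about six shared partners and four bait-selective ones, favoring those that rank near known subunits and have T-DNA lines available. Soluble YFP doesn't control for membrane residence, so downgrade abundant compartment residents.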